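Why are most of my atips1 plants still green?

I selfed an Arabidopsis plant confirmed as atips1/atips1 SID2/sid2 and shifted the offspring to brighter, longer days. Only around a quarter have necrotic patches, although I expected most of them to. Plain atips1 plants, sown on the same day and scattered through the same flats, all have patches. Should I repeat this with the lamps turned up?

Leave the lamps alone and genotype these plants. Your controls show that induction worked, so widespread escape is unlikely.

You expected mostly necrotic plants because sid2 is usually described as recessive. As a suppressor of atips1, however, it can be dominant. Only the SID2/SID2 quarter then develops patches, which matches your description.

Run a chi-square test against both 3:1 and 1:3. For each, sum (observed − expected)²/expected over the two classes, and reject the ratio at the 5% level if the total exceeds 3.84. Then genotype SID2 by PCR in both groups. The deciding observation is where the heterozygotes fall. With dominant suppression, they make up about two thirds of the green plants and should be absent from the necrotic ones. Don't label any green plant a double mutant on appearance.

A small drop in salicylic acid might keep heterozygotes below a cell death threshold, but that is unproven. The dominance itself is known from just one allele combination and might not survive stronger induction. If your PCR confirms it, plan future sowings around 25% affected.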